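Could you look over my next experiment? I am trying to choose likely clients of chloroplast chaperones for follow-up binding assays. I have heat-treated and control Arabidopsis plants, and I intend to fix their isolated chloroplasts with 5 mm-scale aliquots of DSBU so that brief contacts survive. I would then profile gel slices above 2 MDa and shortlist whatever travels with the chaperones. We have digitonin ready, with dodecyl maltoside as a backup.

The customary digitonin extraction would leave most of your candidates in the pellet, because fixed chloroplasts resist it. At 5 mM DSBU, expect nearly blank lanes. Your backup also retrieves little above 2 MDa. I would let the cross-links retain the clients and dissolve everything in 1% SDS.

First, use 1 mM DSBU for two hours at room temperature, with 10% DMSO and chlorophyll at 0.3 µg/µL. Next, add a matching volume of 2% SDS in 50 mM imidazole (pH 7.0), 50 mM NaCl, 2 mM aminocaproic acid and 1 mM EDTA. Let it stand for 20 minutes and pellet the debris (20,000 × g, two minutes). Run 20 µg chlorophyll equivalents per large-pore lane, without Coomassie and with 0.1% SDS in your cathode buffer. Raise the voltage to 100 V over 45 minutes, then to 460 V over 18 hours.

The approach is only lightly tested, so check high-mass iBAQ totals for both treatments and include unfixed SDS lanes. Prioritize proteins directly linked to a chaperone, without dismissing others just because no link appears.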